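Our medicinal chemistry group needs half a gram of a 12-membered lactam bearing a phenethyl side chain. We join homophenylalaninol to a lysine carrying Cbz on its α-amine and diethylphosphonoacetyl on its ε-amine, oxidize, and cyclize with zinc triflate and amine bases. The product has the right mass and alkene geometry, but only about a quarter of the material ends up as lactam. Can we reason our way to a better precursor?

Yield is the share of precursor that closes before something else consumes it. Approximately, Y = fk/(fk + s), where f is the fraction suitably folded, k is the rate constant for attack in that fold, and s represents competing losses.

Secondary amides strongly prefer the trans form, which tends to keep f small. A removable 2,4-dimethoxybenzyl (Dmb) group changes that preference, and two ring nitrogens could carry it. Considering f alone suggests the central amide. But that nitrogen is bonded to the aldehyde's α-carbon, where bulk probably drives k toward zero, taking Y with it. Substituting the lysine ε-nitrogen leaves the aldehyde exposed, so choose that site.

This fixes the order of steps. Before phosphonoacetylation, warm Nα-Cbz-lysine overnight at 40 °C in methanol with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN. Carry the collected solid through your existing route, then strip Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for four hours.

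Closure of around four-fifths is a reasonable hope. The model rests on little direct evidence, so verify the gain before scaling up.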